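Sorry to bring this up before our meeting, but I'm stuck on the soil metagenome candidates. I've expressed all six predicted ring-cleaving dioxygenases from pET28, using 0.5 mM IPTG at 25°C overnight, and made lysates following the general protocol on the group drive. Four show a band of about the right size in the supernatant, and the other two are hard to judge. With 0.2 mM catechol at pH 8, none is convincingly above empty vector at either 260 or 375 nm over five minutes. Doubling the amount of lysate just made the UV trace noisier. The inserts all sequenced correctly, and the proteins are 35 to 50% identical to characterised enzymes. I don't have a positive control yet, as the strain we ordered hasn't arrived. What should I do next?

I'd start with the lysis conditions and iron. Check the general protocol for EDTA and protease inhibitor cocktail, and leave both out. EDTA can strip the iron, and even Roche cOmplete EDTA-free can almost abolish a yeast catechol 1,2-dioxygenase's activity. Yours may not be sensitive, so if you used a cocktail, split fresh pellets and lyse with and without it. Assay promptly without freezing, since storage can also cost activity.

Then try restoring the iron, since overexpressed dioxygenases are often poorly loaded and extradiol enzymes readily oxidise in lysates. Incubate fresh lysates of the four soluble candidates with 0.5 mM fresh ferrous ammonium sulfate and 1 mM ascorbate for 30 minutes on ice, treating empty vector identically. For predicted intradiol enzymes, omit the ascorbate. Desalt before assaying, as iron and ascorbate both interfere.

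The next likeliest problem is substrate, because at 35 to 50% identity they may not prefer catechol. Try 3-methylcatechol, 4-methylcatechol, 2,3-dihydroxybiphenyl and protocatechuate, guided by each one's closest characterised relatives. Scan from 240 to 450 nm over 30 minutes at pH 7.5, where the substrates oxidise more slowly. Lysate absorbs strongly at 260 nm, hence your noise, so a quick nickel purification will help if your constructs are tagged.

If they're still negative, suspect folding, and express all six at 16 to 18°C with 0.1 mM IPTG and 0.1 mM iron in the medium.

Meanwhile, ask nearby labs for anything carrying xylE. It turns catechol yellow within a minute and would test both cell breakage and the 375 nm assay, though it may tolerate additives that your enzymes don't.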